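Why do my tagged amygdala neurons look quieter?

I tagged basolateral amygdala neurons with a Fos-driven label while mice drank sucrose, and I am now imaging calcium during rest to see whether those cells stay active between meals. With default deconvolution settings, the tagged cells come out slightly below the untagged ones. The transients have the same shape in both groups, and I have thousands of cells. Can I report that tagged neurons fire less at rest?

Your traces arise when spikes admit calcium and the indicator converts that calcium into a fluorescence change. A weaker trace can therefore mean fewer spikes or less light per spike, and having thousands of cells cannot tell you which.

The second possibility matters with Fos labels. In CA1 slices, induced pyramidal cells have smaller spike-evoked transients with similar kinetics and intrinsic electrophysiology. There, even equal inferred rates would suggest more firing or another pattern. This is thinly established, and you shouldn't assume it carries over to the amygdala or your tag.

To find out, image tagged and untagged neighbours in current clamp, keeping your indicator, expression method and delay after tagging. Elicit known spike counts, including bursts. Take the tagged-to-untagged ratio of integrated ΔF/F per spike. Provided responses are roughly linear, divide your resting ratio of integrated ΔF/F per second by that number, with uncertainty across mice. Give a range if it shifts with spike count. Also check how many known spikes your deconvolution recovers per group at realistic noise.

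Until then, report lower inferred activity and say that the firing difference is unresolved.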